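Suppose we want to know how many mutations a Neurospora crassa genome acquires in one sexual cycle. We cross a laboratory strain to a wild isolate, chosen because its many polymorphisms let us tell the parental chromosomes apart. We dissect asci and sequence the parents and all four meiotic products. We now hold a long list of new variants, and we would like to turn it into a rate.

You will be tempted to divide by the number of asci and then by two parents. But most of those variants come from repeat-induced point mutation, or RIP, which acts before the nuclei fuse, and being wild type does not guarantee that a strain performs it. Mauriceville, FGSC2225, the familiar mapping partner, is a natural rid mutant. Expect a handful of mutations in its genome and over a hundred in a proficient mate's. The cross looks normal, yet your average is about half the proficient rate.

So keep two accounts. Check each parent's rid sequence, and test uncertain strains in a pilot cross. Count each 2:2 mutation once per ascus, and assign it to a parent by flanking polymorphisms. Correct for missed calls, then divide each parent's count by the number of asci. Average only if both are proficient. Otherwise, report the proficient rate unhalved and list the other separately. Likewise, put any duplication you want mutated into a proven proficient strain.

The evidence on Mauriceville is limited, and its defect may be partial, so look for clustered C-to-T changes in each parent's repeats yourselves.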